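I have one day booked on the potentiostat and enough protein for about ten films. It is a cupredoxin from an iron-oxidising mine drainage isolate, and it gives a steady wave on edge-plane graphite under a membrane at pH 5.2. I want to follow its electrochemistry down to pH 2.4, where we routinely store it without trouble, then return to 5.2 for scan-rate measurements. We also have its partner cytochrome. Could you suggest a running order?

Move the scan-rate work to the morning, because the trip into acid may be one-way. Safe storage at 2.4 does not establish survival on graphite, where a protein can apparently deform while remaining bound. This is not established for cupredoxins generally, so let your own films set the boundary.

1. Assign separate films to pH 4.7, 4.2, 3.7, 3.2, 2.8 and 2.4, in that order. Bracket each exposure with scans at 5.2.
2. Calculate recovery as closing area divided by opening area, using baseline-subtracted peaks. Compare it with a film given matching exchanges at 5.2.
3. Stop descending when recovery falls clearly short. Do not reuse that film or assign a midpoint to a residual bump.
4. Check solution circular dichroism and visible absorption at the failing pH, and retry with added salt. Normal spectra with continued loss suggest surface damage.
5. To go lower, confirm that the cytochrome still responds there, premix the proteins 1:1, and scan under the membrane near 2 mV/s. Any mediated peak reflects kinetics and is no midpoint. Book further time for single-protein, non-partner and redox-inactive controls.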